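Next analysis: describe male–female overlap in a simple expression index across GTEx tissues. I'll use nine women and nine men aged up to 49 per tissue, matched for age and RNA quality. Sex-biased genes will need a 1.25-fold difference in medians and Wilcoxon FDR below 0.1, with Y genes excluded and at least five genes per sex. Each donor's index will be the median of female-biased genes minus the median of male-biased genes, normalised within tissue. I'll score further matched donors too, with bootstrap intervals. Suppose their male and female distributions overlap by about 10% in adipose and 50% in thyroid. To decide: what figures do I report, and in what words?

Your index responds to any expression difference that distinguished the eighteen selection donors, including chance differences. Even with no real sex effect, genes that happened to pass would separate those same people. Your further donors deal with this, provided the gene lists and normalisation are fixed beforehand: with no real signal, their distributions would largely coincide. Small samples pull estimated overlap below 100%, so shuffling their sex labels gives a useful reference, but chance is a very unlikely explanation for 10%.

I also wondered whether strict filtering inflates overlap by discarding weakly biased genes. Nine donors per sex will certainly miss some, and a trained classifier could separate the sexes better. However, adding weak genes to an unweighted median could as easily dilute the signal. More importantly, you are describing this particular index, so omitted genes would only undermine a claim about the best possible separation.

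Finally, bulk RNA reflects cell composition as well as expression within cells. That could contribute substantially, particularly in adipose, but it would still be a real difference between the sampled tissues and only limits what you can say about mechanism.

Report the further donors' figures, about 10% for adipose and 50% for thyroid, with bootstrap intervals, donor and gene counts, your definition of overlap and plots of individual scores. Label any figures from the selection donors as optimistic about separation. You could write: "In matched donors aged up to 49 who were not used for gene selection, male and female distributions of a median-based sex-biased expression index, excluding Y genes, overlapped by about 10% in adipose and 50% in thyroid." Add that the index separates the sexes more clearly in adipose if the interval for the difference supports it, and note that the intervals are conditional on the selected genes.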